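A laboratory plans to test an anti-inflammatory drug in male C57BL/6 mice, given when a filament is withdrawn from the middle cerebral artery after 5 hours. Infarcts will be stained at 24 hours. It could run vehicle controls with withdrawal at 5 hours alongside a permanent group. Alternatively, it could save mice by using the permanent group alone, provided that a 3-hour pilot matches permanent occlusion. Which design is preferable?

The economical design extends a plateau beyond the last point measured. When an outcome reflects both the benefit and the cost of reversing an injury, a plateau may just mark the exhaustion of the benefit. It says nothing about a cost that starts later.

A matching pilot would thus show that reflow at 3 hours saves no tissue overall. If reflow at 5 hours adds damage, the permanent group would set the baseline too low, and a drug that prevented all of the addition would appear to do nothing.

Late reopening can overshoot permanent occlusion despite an early plateau. In spontaneously hypertensive rats with a snare, volumes are level from 2 to 4 hours but can be around 50 percent higher at 6. The evidence is mixed across laboratories, and neither that size nor that timing can be assumed for mice.

Choose the first design, and move the pilot to 5 hours to check for an overshoot and estimate variability. Verify reflow, match anesthesia and feeding, and collect all brains 24 hours after insertion. Measure the drug's effect against vehicle mice whose filaments come out at the same time.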